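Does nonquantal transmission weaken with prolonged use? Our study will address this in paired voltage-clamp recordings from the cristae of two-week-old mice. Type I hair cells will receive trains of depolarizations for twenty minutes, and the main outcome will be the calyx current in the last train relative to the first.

Twenty minutes of stepping gives the hair cell seal time to fail, and the calyx may not reveal it: in this tissue, unsealed pipettes can still evoke lifelike responses.

Before and after every train, regardless of pipette solution, we will inspect the hair cell without leak subtraction or whole-cell cancellation. Steps of ±10 mV around −100 mV must show capacity transients and over 100 MΩ, and larger steps must activate voltage-gated currents unless these are blocked. Each time course will stop at its last passing check, and only pairs passing throughout will supply the final ratio.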